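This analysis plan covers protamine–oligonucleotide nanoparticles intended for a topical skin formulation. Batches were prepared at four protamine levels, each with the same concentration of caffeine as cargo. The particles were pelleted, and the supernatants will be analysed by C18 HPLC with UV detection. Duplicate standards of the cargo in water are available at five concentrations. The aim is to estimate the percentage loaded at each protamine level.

Loading calculated by difference is valid only when standards and supernatants give the same peak area for the same concentration. Acidic peptides can break this condition, because part of an injection may remain in a reversed-phase system and appear in the next, especially when little protamine is present. Such assays call for an equal protamine spike in all standards and separated supernatants.

The cargo here is caffeine, a small, water-soluble molecule that is uncharged under these conditions and elutes readily from C18. It has no acidic groups to pair with protamine. We will therefore use the aqueous standards as prepared, without a spike.

1. We will inject standards before and after the samples, with routine blanks, and confirm that caffeine is resolved from the other components.
2. We will regress peak area on concentration and read each supernatant from that line, diluting any that exceed its range.
3. We will calculate percent loading as 100 × (1 − supernatant concentration / applied concentration) and report the mean and spread at each protamine level.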